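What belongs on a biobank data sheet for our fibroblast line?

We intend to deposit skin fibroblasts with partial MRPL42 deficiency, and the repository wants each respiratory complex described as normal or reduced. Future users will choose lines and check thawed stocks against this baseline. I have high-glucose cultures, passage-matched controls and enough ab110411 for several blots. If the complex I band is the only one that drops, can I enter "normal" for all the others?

Don't fill in complex IV from that blot. The cocktail judges it solely by MT-CO2, which looks normal in MRPL42-deficient fibroblasts even though the complex is deficient. Your catalog entry would offer a line with a combined deficiency to people seeking an isolated complex I defect.

The essential additions are a blot for nuclear-encoded COX4 and a complex IV enzyme assay. Both give low values in these cells, and you need the assay because no single subunit demonstrates function.

Harvest patient and control cells at the passage you will bank, setting some aside for activity. Probe the same lysates with the cocktail and anti-COX4, in different channels or on different membranes, as COX4 sits close to NDUFB8. Stay in the linear range, correct for total protein rather than using COX4 for loading, and divide patient values by control values.

List MT-CO2, COX4 and activity separately, along with the culture medium. If the latter two are low, deposit the line as having combined complex I and IV deficiency, and tell users to expect a normal MT-CO2 band.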